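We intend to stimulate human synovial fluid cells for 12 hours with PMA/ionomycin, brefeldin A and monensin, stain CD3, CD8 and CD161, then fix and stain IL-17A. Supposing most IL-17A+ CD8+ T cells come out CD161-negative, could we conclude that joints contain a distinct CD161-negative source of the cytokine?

That claim rests on a marker's absence from heavily stressed cells, and stressed cells can lack their usual labels. In mouse brain, synuclein deposits without the standard phosphorylation marker often sit in dying cells. Nobody knows why, but insisting on the marker misses those deaths.

Your stimulation sharply reduces surface CD161, apparently by internalization, so it could create your new subset out of ordinary CD161+ cells. You couldn't draw that conclusion.

Clone DX12 recovers at least part of the signal after Foxp3-buffer fixation and permeabilization. Add it with anti-IL-17A for 30 minutes at 4°C, and process unstimulated cells alongside. Recovery may be incomplete, so if negative producers persist, sort by CD161 before stimulating to establish where they came from.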